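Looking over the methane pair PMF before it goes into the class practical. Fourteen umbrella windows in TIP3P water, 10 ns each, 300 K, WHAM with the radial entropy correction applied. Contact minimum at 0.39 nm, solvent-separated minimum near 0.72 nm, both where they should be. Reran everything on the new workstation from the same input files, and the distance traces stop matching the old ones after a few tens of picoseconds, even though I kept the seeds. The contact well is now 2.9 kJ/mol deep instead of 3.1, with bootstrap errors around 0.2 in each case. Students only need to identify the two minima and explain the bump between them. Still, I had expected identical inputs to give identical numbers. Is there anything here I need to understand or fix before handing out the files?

Nothing needs fixing, and you can hand out the files as they are.

Molecular dynamics is chaotic. Different hardware, compilers or thread counts change the order of floating point operations, and the tiny rounding differences grow until the trajectories separate, even with identical seeds. Your two runs are effectively independent samples of the same system.

It is the averages that should agree, and yours do. The well depths differ by 0.2 kJ/mol, within the roughly 0.3 kJ/mol uncertainty on that difference, and neither the two minima nor the desolvation barrier explanation is affected.

If students will rerun the simulations, tell them to expect a well about 3 kJ/mol deep and traces that differ from their neighbors'. If you want everyone to match an answer key, give them one set of distance files and the same WHAM settings.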